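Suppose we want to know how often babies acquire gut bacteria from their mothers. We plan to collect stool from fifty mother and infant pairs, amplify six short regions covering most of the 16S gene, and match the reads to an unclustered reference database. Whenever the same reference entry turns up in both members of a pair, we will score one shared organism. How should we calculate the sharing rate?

Before you calculate anything, ask what a match means. Sequences identical over the bases read cannot be told apart, so mother and baby can carry different sequences and receive the same label. Combining six regions shrinks these groups greatly, but in unclustered May 2013 Greengenes, a panel spanning about 80% of the gene singles out only about 40% of entries. Treat every label as unique and you build false matches into your rate.

So get the number for your own design. Run in silico PCR on your database, allowing two mismatches per primer. Trim to the bases you read, group entries identical in every region, and count those left alone.

Then fit sample abundances across all regions together. Give each group its ambiguity, exp(−Σ p ln p), where p is each candidate's share of the group. Eight equally plausible candidates give eight.

For our fifty pairs, we will report the rate of shared 16S groups, list matches to single entries separately, and state the ambiguity beside every other match.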